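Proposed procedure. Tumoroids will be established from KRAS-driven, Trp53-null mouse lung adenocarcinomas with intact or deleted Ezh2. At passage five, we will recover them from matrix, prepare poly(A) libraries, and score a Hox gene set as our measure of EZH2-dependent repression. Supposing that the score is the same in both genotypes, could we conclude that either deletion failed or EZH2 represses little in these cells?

Comments. Both conclusions ask one family of targets to speak for all of a regulator's activity. Which targets react to its removal can depend on the culture system, so an unmoved family may sit beside substantial changes elsewhere. Here an equal score could lead you to reject sound lines, or overlook the genes that EZH2 really controls.

An equal score is in fact expected. These cells derepress Hox genes as monolayers, but not as tumoroids or tumors. H3K27me3 lingers at Hox promoters in null tumoroids and probably keeps them silent, while lineage genes stripped of it respond. Amend the procedure as follows.

1. Establish deletion from EZH2 protein and global H3K27me3.
2. Examine raw Hox counts, and list silent genes as unexpressed without scoring them.
3. Compare genotypes across the whole transcriptome, expecting increases in lineage genes such as Foxp2.
4. Map H3K27me3 in passage-five tumoroids, and treat induced genes whose peaks disappear or decline twofold or more as candidate direct targets.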